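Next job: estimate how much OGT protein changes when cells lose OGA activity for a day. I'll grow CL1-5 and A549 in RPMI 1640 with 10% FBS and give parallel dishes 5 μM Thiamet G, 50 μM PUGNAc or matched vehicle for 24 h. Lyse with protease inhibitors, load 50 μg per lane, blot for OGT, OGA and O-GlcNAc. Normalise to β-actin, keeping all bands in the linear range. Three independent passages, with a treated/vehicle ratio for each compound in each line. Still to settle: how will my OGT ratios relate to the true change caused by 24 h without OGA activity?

The ratios should be a fair estimate of the true change, within ordinary blot error. Expect values below 1, since cells compensate for high O-GlcNAc by making less OGT.

Could the drugs be moving OGT through another target? PUGNAc also inhibits lysosomal hexosaminidases, so alone it would leave some doubt. Thiamet G, however, inhibits OGA at nanomolar concentrations and needs very roughly millimolar levels to block those enzymes. At 5 μM it should suppress OGA almost fully while sparing them. The compounds are also chemically distinct, so a side effect would have to arise with both, in the same direction, to mimic a shared response. That is unlikely, especially when O-GlcNAc feedback already predicts the fall.

Confirm inhibition from the rise in total O-GlcNAc. OGA protein will probably rise too, through the same feedback, but remains inhibited. Report the geometric mean and spread of the three ratios for each compound and line, with Thiamet G as the main estimate and PUGNAc as corroboration.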